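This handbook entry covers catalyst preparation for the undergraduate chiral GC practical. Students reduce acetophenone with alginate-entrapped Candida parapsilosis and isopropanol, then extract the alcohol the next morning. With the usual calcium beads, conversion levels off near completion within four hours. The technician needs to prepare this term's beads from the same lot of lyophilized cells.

1. Keep calcium as the gelling ion. Zinc is worth trying when this yeast leaves a sluggish ketone unfinished, but this reaction plateaus within hours, leaving little to gain.
2. Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C, then cool it to protect the enzymes.
3. Add 4 g cells in 20 mL water, stirring for an hour to distribute them evenly.
4. Drip into chilled 2% w/v calcium chloride and allow 12 hours for hardening.
5. Wash three times with 50 mM Tris, pH 7.5, to remove excess salt.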